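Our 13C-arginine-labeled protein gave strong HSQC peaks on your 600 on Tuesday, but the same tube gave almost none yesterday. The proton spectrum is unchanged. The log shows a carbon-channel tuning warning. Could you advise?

The carbon channel is most likely mistuned, which would wipe out the HSQC while leaving the proton spectrum intact. Your sample is probably fine.

- With your tube inserted and its temperature settled, tune and match carbon, then proton (atma or wobb on a Bruker).
- Copy Tuesday's experiment, keeping its carbon pulse, power and offset, recalibrate the proton pulse, and compare the first increment with Tuesday's.
- If it's still weak, run a quick HSQC on a 13C standard. A good result points to your settings or sample, while a poor one points to the probe, cabling or amplifier.

If the warning persists or the standard fails, please stop, because decoupling into a mistuned probe can damage it. Refrigerate the sample and send us the log and both dataset names so we can check the hardware.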